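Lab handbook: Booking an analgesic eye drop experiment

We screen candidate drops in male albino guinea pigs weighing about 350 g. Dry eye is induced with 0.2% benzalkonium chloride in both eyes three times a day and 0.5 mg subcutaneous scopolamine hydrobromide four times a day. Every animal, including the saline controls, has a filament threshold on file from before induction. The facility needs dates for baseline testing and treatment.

1. Book the baseline for day 21. A one-week mouse schedule would start treatment near the numb, injured phase around day 10.
2. Dose through that numbness under veterinary supervision, since ulcers can worsen. Sensitivity normally rebounds above control levels despite continued exposure.
3. Allocate animals only when they are hypersensitive and still dry-eyed, with edema and ulcers largely healed. The timing is thinly documented, so check each cohort.
4. Treat on days 22–35 while giving both inducers, because stopping them could let recovery pass for pain relief.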